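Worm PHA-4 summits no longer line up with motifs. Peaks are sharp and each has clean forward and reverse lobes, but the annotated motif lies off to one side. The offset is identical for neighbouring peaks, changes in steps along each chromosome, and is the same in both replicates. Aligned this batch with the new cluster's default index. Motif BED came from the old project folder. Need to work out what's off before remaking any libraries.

My best bet is an assembly mismatch, with the reads on ce11/WBcel235 and the old motif BED on ce10 or an earlier WormBase release. Small insertions and deletions between builds give an offset that holds locally, then steps along the chromosome. Sharp peaks with clean lobes say the libraries are fine, so I don't need to remake anything.

The quickest check is to run samtools view -H on a BAM and compare chromosome lengths with the old project's FASTA index or BAM headers. Chromosome I is 15,072,434 bp in ce11 and 15,072,423 bp in ce10. If the old reference is gone, I'll run bedtools getfasta -s on the motif BED against each candidate build. The right one should return PHA-4 motifs at nearly every interval.

The cleanest fix is to rescan the exact FASTA behind the cluster index with FIMO, using the same matrix and threshold as before (p below 1e-4 is a reasonable start if I can't find it). If the BED is hand-curated, I'll use liftOver with the matching UCSC chain and inspect the unmapped entries, remembering that UCSC uses chrI where WormBase uses I. Realigning to the old build only makes sense if I need to match a lot of earlier analysis. Afterwards, summit-to-motif distances plotted along each chromosome should sit around zero with no steps.

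If the builds turn out to match, I'll check whether the BED was lifted twice or with the wrong chain, which rescanning also fixes. As an independent test, I can run MEME-ChIP on 100 bp windows around the top 500 summits, extracted from the alignment reference. A centred forkhead motif would confirm that the peaks are right and the annotation is wrong.

The blacklist and gene annotations from that folder need the same check, since they could be silently off too. I'll put the build in every filename and set the index explicitly in the pipeline.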